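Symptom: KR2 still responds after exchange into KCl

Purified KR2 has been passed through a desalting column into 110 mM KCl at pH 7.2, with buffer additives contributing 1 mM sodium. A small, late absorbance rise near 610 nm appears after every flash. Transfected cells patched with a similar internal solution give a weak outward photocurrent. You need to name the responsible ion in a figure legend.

Make a potassium-free reference containing the same 1 mM sodium, with non-transported N-methyl-D-glucamine (NMG) as the main cation. Measure it beside your potassium buffer and 110 mM sodium, all at one pH and ionic strength. Credit potassium with the signal that its buffer gives above the reference.

KCl cannot serve as the reference because KR2 transports potassium weakly. Near neutral pH, expect the late O signal to be barely detectable with 1 mM sodium alone, even if published rate constants suggest otherwise.

Then confirm the assignment:

1. Exchange NMG for potassium in stages, holding sodium steady. The signal should grow. Constant ionic strength matters, because a general salt effect has not been ruled out.
2. Repeat the comparison under whole-cell voltage clamp by changing the pipette solution, since the pump loads from inside. If currents are too small, put trafficking signals on both termini.
3. Fit two exponentials to the decay after the light goes off. From their amplitudes and time constants, calculate τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until saturation, more substrate should mean more stationary current and a shorter τ.
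4. At low sodium, cover internal pH 6 to 9 alongside a known proton pump. Expect KR2's stationary current to stay level. If external acid reduces current without slowing it, consider inactivation.
5. Set spectra against flash-induced currents at the same sodium and pH. Weight components by charge, Aτ, since a small, slow component can carry much of the total.

Do not label a trace without O as proton pumping. At low sodium, pH 9 can bring O back while current kinetics hardly move.

Reports from different groups conflict, so verify this with your own construct. Trace sodium may contribute in alkaline buffer, and proton transport with very high affinity remains possible.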